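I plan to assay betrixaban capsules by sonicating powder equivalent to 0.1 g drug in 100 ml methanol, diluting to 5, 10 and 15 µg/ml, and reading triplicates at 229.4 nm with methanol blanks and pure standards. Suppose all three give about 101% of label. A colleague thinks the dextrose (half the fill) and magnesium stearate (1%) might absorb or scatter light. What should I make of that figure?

Consider how much of each excipient could reach the cuvette. If dextrose is half the fill, 0.1 g of drug comes with roughly 100 mg of dextrose and 2 mg of magnesium stearate. At 10 µg/ml betrixaban, that leaves at most about 10 µg/ml dextrose and 0.2 µg/ml stearate, even if everything carries through.

Neither has a conjugated chromophore, so their absorbance at 229.4 nm is negligible at those levels beside that of a strongly absorbing aromatic drug. Scattering requires particles. The stock may look slightly hazy, but the usual filtration or centrifugation clears it, and a fraction of a microgram of stearate per millilitre would scatter very little anyway. Agreement among your three dilutions supports linearity, although it is the amounts and the chemistry that answer your colleague, since excipients dilute along with the drug.

Take the figure at face value. The capsules contain about 101% of the labelled betrixaban, which you can report as the mean with its relative standard deviation.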